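At a glance, keeping the same dye assignment throughout seems to make comparisons of peptide mixing fair. It doesn't guarantee that. When two labelled peptides assemble into fibres, their apparent mixing can depend on which carries which dye, probably because the dyes affect each peptide's interactions differently.

A worm carrying fluorescent LIN-28, a regulator of development, also seems a fair substitute for the original. It looks normal and makes normal amounts of the protein. Yet the tag weakens LIN-28 enough to hide defects that excess production would otherwise cause.

In both, the reporter influences the outcome, and using it consistently doesn't cancel its influence.

**Exercise**

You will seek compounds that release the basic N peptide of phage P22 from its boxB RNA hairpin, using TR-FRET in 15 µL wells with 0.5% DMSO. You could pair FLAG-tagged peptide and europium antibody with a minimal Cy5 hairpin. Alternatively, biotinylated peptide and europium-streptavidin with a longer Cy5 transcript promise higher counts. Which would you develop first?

**Solution**

Each option fastens a large reporter to a small binding partner, where it may change how the partners associate. The reporter corresponds to the fibre dyes. Adding an inhibitor resembles raising LIN-28 production, since a real effect could be masked by the label. If nonspecific association sustains the signal, useful compounds will be scored as failures.

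Unlike fibres or worms, however, this assay cannot be read without labels, so unlabelled competitors must supply the comparison. Nor does analogy identify the better tag, as antibodies are bulky too. That guidance comes from Tat-TAR, where streptavidin on either partner is bright but largely nonspecific, and FLAG with short RNA is weaker but displaceable. P22 may differ.

Begin with FLAG, using about 50 nM of each partner and 2.5 nM antibody. Test labelled binding-site mutants of both partners, which should approach the no-peptide background. Then add unlabelled partners, of which only the wild types should compete. If either test fails, change the tag or RNA length before working on brightness.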